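# A second dye lowers the response of a ligand-bridged quench-release sensor, and domain order matters

Quench-release sensors carry a quenched dye that brightens when a ligand binds. In rapamycin sensors made by joining the two domains that the drug bridges, FRB and FKBP12, adding a second dye in the linker between them lowers the response. A single dye near the N-terminus responds more when followed by FRB, which has four tryptophans, than by FKBP12, which has one. This order wins whether the dye is ATTO520, tetramethylrhodamine or ATTO590.

Double labelling can help antibody-based sensors and remains reasonable there, but copying it to a bridged pair can shrink the response, as can choosing the domain order arbitrarily. The response is the ratio of fluorescence with ligand to fluorescence without it. Extra quenching helps only if binding releases it, and extra fluorescence that ignores the ligand lowers the ratio.

Why the second dye hurts is unknown. It may add quenching that binding cannot relieve, or simply stay bright and dilute the change. Either way, leave it out. The likely reason that order matters is that tryptophan quenches dyes at close range, so a tryptophan-rich neighbour provides more quenching for binding to relieve. However, swapping domains also moves the dye relative to the binding interface, and that geometry could be responsible instead.

For FRB and FKBP12, use the single-dye, FRB-first layout with ATTO520, which responds best of those three dyes. A workable construct has the dye incorporated into a short N-terminal tag during cell-free translation, with eight flexible residues after the tag and about fifteen between the domains. It works with 0.5 nM sensor and 1 µM rapamycin at 25 °C, in phosphate-buffered saline containing Tween 20 and 1% bovine serum albumin. These choices are only a partial fix, because most of the quenching persists after binding. Expect about 1.5-fold brightening.

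These preferences hold for this purified pair in buffer. It isn't established that they extend to other pairs or other second-dye positions, or that tryptophan count predicts the better order. For a new pair, make both domain orders with the same single N-terminal dye. Compare their fold changes with saturating ligand versus solvent alone, side by side at equal sensor concentration, and keep the more responsive one.

By default, start with one N-terminal ATTO520 and a short flexible spacer, put the more tryptophan-rich domain first, and leave the linker unlabelled.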